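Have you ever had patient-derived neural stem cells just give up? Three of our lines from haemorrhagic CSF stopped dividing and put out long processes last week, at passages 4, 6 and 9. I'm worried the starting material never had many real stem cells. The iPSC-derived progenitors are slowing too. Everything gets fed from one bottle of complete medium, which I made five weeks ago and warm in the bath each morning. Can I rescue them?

There's a good chance you can rescue them, and my best bet is the medium. FGF2 loses activity quickly at 37°C, so five weeks of daily warming has probably amounted to growth factor withdrawal, which makes progenitors stop dividing and extend processes. Three lines at different passages failing together, with the iPSC progenitors slowing too, argues strongly against poor starting material.

1. Replace the bottle today, using fresh base medium and supplements, with EGF and FGF2 at 20 ng/mL each from fresh frozen aliquots. Give the iPSC progenitors a fresh batch of their usual formulation.
2. Do a full medium change, then feed daily for the first few days and every other day afterwards.
3. Avoid splitting sparse cultures. If they're very thin, lift gently with Accutase and replate into a smaller, freshly laminin coated well at about 50,000 cells per square centimetre.
4. Look for clusters of small dividing cells over 7 to 10 days. Neurons won't resume dividing, but surviving progenitors can repopulate the dish. The iPSC cells will probably respond first, and keeping one spare well on the old medium will confirm the cause.
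5. If nothing improves within a week, try a new lot of growth factors and supplement, test for mycoplasma, and check the incubator's temperature and CO2.

If a line hasn't recovered in two weeks, thaw its earliest vial. For important experiments I'd use thawed stock anyway, because the setback may have selected a subpopulation. Check SOX2 and Ki67 in rescued lines before banking them.

From now on, keep supplemented medium at 4°C for no more than about two weeks, warm only the day's volume, and add growth factors just before feeding.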